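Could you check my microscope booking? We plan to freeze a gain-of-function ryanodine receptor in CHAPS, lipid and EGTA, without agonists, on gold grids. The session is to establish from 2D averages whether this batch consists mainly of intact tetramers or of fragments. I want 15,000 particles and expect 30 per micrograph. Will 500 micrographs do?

Your sample pairs an easily tipped protein with a large excess of a supporting ingredient, and weak effects add up when their source is that plentiful. Indeed, a sensitized receptor that is shut in resting bilayers can be mostly open in CHAPS and lipid, probably because of the detergent, while wild type remains closed.

For that to upset a booking, though, you would need particles in a particular gating state, or an estimate of how the states are divided. You are asking whether the subunits are together. An open receptor and a closed one are both large, square tetramers, and both go in your intact pile. Moving particles from one state to the other leaves that total unchanged.

The ordinary calculation therefore holds: 15,000 divided by 30 is 500 micrographs. Book those, classify as usual, and count all the intact classes together.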